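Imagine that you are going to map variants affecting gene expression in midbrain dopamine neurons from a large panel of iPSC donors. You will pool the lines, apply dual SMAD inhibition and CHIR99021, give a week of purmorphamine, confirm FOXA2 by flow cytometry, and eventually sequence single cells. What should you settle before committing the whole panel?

Settle whether your progenitors express EN1 with LMX1A. FOXA2 can look excellent while EN1 lags. Keeping purmorphamine on sharply raises the day 13 EN1 fraction, with FOXA2, LMX1A and OTX2 percentages unchanged. We only know that for one human line, so pilot several donors. Where EN1 alone is low, run your normal withdrawal beside 2 µM purmorphamine through patterning, and count double-positive cells among all nuclei on day 16. If extension wins three independent runs without sacrificing FOXA2 or OTX2, take it into the panel.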